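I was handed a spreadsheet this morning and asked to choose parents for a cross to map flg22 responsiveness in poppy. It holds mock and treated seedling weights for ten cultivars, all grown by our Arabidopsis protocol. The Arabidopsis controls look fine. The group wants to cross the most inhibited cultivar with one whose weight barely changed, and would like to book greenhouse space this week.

Picking the extremes only works if they really differ in responsiveness. Our liquid medium contains 1% sucrose, which can mask inhibition in poppy and exaggerate gaps between cultivars. My supposedly insensitive parent might respond perfectly well. Arabidopsis is inhibited despite sugar, so those controls tell me only that the peptide worked. I need weights from sucrose-free medium before recommending a cross.

The evidence that sugar itself is responsible is limited, so I'll start with a pilot crossing 0% and 1% sucrose with water and flg22, at one MS strength and with no medium changes. I want healthy mocks and inhibition that repeats. Assuming the sugar-free medium delivers both, I'll rerun the panel this way.

1. I'll germinate seeds on solid MS for two to five days. Sucrose is acceptable at this stage.
2. I'll move seedlings into 24-well plates, each well holding 500 µL of liquid MS with vitamins, pH 5.7, without sucrose, and add 5 µM flg22 or water.
3. I'll grow them for five to seven days at 23–25 °C under 16-hour days, leaving the medium in place.
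4. I'll weigh at least eight seedlings per treatment, then repeat everything independently.
5. I'll calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight), separately for each cultivar, medium, and experiment.

I should expect treated poppies to be roughly a quarter lighter, a smaller effect than in Arabidopsis. If a cultivar still looks unaffected, I'll check its reactive oxygen burst with luminol on leaf discs or Amplex Red on roots. Luminol on whole seedlings can miss the response, and callose is a poor check.

Any difference that vanishes without sucrose goes into my report as medium-dependent. I'll propose parents only from differences that persist, even if that means this panel offers no suitable pair.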